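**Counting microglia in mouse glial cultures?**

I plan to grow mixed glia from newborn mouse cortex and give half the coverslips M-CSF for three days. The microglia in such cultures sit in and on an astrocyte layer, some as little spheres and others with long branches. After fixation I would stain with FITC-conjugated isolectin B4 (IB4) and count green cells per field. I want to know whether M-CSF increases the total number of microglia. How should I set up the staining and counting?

**Best answer**

Add an Iba1 antibody before you rely on those counts. In fixed mixed rat cortical cultures, IB4 brightly labels only round microglia and misses branched ones, whereas Iba1 labels both. The lectin count is therefore too low, and it can climb when existing cells merely round up. Whether mouse cultures behave this way is an open question, so build a check into your experiment.

1. Prepare untreated and M-CSF-treated sister coverslips. You need both, because a treatment that alters shape can alter the share of cells missed.
2. Fix, permeabilize and block. A recipe that works for rat cultures is 25 minutes in 4% paraformaldehyde, then 0.1% Triton X-100, then two hours in 2% donkey serum.
3. Apply an anti-Iba1 that recognizes mouse, at 1:800 overnight at 4°C. Follow with a Cy3 or Cy5 secondary for one hour, and add your FITC-IB4. Stain all coverslips together.
4. Photograph random fields with fixed settings. Ten or more per culture is workable.
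5. Hide the antibody channel and mark every cell you would count from the lectin alone.
6. Reveal Iba1 and count the microglia you left unmarked, separately for each condition. This is the step that matters most. Showing that your green cells carry Iba1 only establishes that they are microglia, and cannot tell you how many you overlooked.
7. For totals, count Iba1-positive cells of every shape per field.
8. If you also want the round population, count round, IB4-bright cells on coded images with constant size and intensity limits, and compare them with controls. Calling a change activation needs support from a marker such as IL-6.

If the two stains mark the same cells both with and without M-CSF, IB4 is adequate for totals in your preparation. If they disagree in either condition, answer your question with Iba1 and keep the lectin for round cells.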